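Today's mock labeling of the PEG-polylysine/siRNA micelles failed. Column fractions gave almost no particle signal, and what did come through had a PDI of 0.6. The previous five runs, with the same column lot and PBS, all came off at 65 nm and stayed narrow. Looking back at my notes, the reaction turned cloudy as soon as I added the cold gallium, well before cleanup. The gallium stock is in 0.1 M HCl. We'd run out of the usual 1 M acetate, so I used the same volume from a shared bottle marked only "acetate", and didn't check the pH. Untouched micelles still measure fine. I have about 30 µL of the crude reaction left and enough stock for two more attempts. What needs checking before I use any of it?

Check the pH of the leftover crude first, using 1 to 2 µL on narrow-range paper. Most likely, the shared acetate was too dilute or at the wrong pH to buffer the HCl, and the acid disrupted the micelles. Clouding before cleanup points away from the column.

Next, make fresh 1 M sodium acetate at your usual pH. Mix two blanks at normal reaction proportions, one with each acetate, replacing the micelles with their storage buffer. If the crude and shared-bottle blank are well below your usual pH, typically 4 to 5, that supports acid damage. If that blank clouds without micelles, suspect gallium hydroxide from too high a pH, or gallium phosphate. A normal pH doesn't clear the bottle, since it could contain a different acetate salt.

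Once the fresh blank is clear and on target, try a scaled-down reaction, perhaps a quarter of one attempt. Mix the gallium with acetate first, confirm the pH, then promptly add the micelles. Look for about 65 nm and a narrow distribution before the column. If it still clouds, use small aliquots to compare buffered HCl with and without gallium, and remake the gallium stock if only that one fails.

Don't try to rescue the crude, since the micelles may not reassemble properly even if it clears. Keep your own labeled acetate aliquots for the remaining runs.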